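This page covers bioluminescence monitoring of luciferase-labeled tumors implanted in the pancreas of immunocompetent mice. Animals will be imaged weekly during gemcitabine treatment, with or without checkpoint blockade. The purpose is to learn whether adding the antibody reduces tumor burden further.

Light comes from surviving labeled cells, so rejection can mimic drug response.

1. Check untreated engraftment, because reliable take needs no intervention.
2. If it is poor, pilot 200 µg intraperitoneal anti-CD8 at implantation, following take and counts. One antigenic line establishes reliably this way subcutaneously, with CD8 recovery near three weeks; the pancreas may differ.
3. Look beyond counts. Early, temporary immune blockade prevents radiation plus anti-CTLA4 cures in certain models, though this hasn't been shown three weeks after depletion.
4. Whenever you deplete, treat undepleted mice with comparable burdens too, and stain both groups' tumor-specific CD8 infiltrates for CD103.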